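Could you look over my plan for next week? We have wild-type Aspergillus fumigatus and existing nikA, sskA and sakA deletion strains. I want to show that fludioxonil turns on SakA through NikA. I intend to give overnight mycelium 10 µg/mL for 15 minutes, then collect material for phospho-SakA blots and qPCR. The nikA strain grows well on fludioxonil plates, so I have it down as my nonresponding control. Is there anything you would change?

Signals in this experiment can come from two sources. Near growth-inhibiting concentrations, fludioxonil activates SakA through NikA, but in large excess it can partly bypass that sensor. Your resistant strain will therefore probably respond at 10 µg/mL, with weaker transcript induction than wild type. That dose alone would understate NikA's role.

1. **Scale the dose to growth.** Estimate the concentration that cuts wild-type radial growth by 90%, the IC90, and divide each dose by it. Expect roughly 0.1 µg/mL, which puts your planned dose at about 100 times the IC90. Plates give only an approximate guide to liquid cultures.

2. **Run a series in both strains.** Use vehicle and about 1, 10 and 100 times the IC90, with equal solvent throughout. Expect the nikA strain to stay flat at the lower two doses and respond partly at the highest.

3. **Draw the conclusion from the low end.** Judge dependence at the lowest doses that clearly activate wild type, and state the range over which it holds.

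4. **Keep both readouts and use two baselines.** Compare blots and transcripts with each strain's vehicle sample and with untreated wild type. The mutant can have high resting phosphorylation despite normal resting transcripts.

5. **Include osmotic shock.** A response shows that the mutant's pathway works even when the drug does nothing.

6. **Test the sskA and sakA strains at the top dose.** Loss of induction in both would suggest that the extra input enters at or above SskA. Its mechanism is unknown.

7. **Score growth separately.** Downstream mutants can lose induction and remain drug-sensitive.

The evidence for the hundredfold figure is narrow, and younger cultures in another medium with a brief exposure may remain NikA-dependent at that dose. Repeat the series whenever you change culture age, medium or timing.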